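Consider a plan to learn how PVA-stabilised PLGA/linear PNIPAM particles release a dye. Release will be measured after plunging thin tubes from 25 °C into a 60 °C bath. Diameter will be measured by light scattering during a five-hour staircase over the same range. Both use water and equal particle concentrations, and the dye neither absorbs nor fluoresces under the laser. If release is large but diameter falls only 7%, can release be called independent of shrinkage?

Optical interference from the dye can be dismissed, since it does not respond to the laser.

The weak point is that two observations are being combined from samples with different thermal histories. If a material is remodelled as it crosses a threshold, a sudden crossing and a gradual one need not produce the same object.

For these particles, sudden heating yields a smaller size, possibly by seeding more numerous globules, and time in hot water does not remove the distinction. The plunged sample might lose half its diameter while the staircase sample, at roughly 0.1 °C/min, hardly changes. The investigator would be ruling out a size change that was never measured under the conditions of release.

Hot size depends on heating rate, so both measurements need the same fast jump. Read the diameter at 25 °C, heat without pauses to 60 °C at no less than about 10 °C/min, and take five readings after some 30 seconds. Give the release sample the same heating profile, verify both with a probe, and report the rate and time since heating. Reserve the staircase for establishing where the transition lies.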